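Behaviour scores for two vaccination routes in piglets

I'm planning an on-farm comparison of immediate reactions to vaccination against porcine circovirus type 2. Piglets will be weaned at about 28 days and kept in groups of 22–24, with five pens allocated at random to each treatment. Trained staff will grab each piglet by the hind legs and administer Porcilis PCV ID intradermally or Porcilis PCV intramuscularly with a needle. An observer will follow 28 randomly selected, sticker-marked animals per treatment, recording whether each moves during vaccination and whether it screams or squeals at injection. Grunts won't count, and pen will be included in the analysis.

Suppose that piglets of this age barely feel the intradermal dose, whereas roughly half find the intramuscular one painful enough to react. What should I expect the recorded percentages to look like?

Suppose the trial wrongly found the routes alike, despite sound randomisation and proper allowance for pen. Working backwards, the step those safeguards cannot see is the grab, which every piglet receives. If it made nearly all of them struggle and scream through the injection, both groups would approach the ceiling and pain would be hidden.

The size needed can be worked out. If handling and pain act roughly independently, the intradermal percentage equals the handling background, and the intramuscular percentage equals that background plus half the remainder. A background of 10% gives 10% against 55%, and one of 30% gives 30% against 65%. It takes something like 70%, giving 70% against 85%, to make the difference hard to see with these numbers.

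That much is unlikely here. Piglets often protest when caught, but a brief hind-leg hold by trained staff need not cause sustained screaming, and many hang fairly still for a moment. The scoring is also tied to the vaccination itself and excludes grunts, which removes much of the ordinary response to handling. Some carry-over is likely, probably more for movement than for screams, but it would affect both groups. Handled, uninjected piglets would measure it if the absolute rate of injection pain were wanted.

The recorded percentages should therefore be low with intradermal vaccination and around half with the needle. Rough estimates are 5–20% for intradermal, or about one to six of 28 piglets, and 50–60% for intramuscular, or about 14 to 17, for both movement and squealing. Sampling alone could move the intramuscular figure by nearly 20 points either way. A few intradermal reactions would be compatible with an almost painless dose, and the difference between routes should remain evident.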